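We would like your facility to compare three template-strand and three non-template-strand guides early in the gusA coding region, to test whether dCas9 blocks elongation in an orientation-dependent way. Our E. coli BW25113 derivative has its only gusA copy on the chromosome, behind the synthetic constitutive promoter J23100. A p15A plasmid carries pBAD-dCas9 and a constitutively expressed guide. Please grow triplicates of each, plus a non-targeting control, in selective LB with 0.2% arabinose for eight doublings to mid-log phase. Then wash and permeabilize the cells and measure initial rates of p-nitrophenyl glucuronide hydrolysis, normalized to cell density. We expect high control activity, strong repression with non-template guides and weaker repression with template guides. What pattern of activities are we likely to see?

The pattern depends first on whether dCas9 stays induced. BW25113 lacks the araBAD catabolic genes, so it will not consume the arabinose, but it retains the means to take it up. LB has little glucose to repress pBAD, and 0.2% arabinose should be high enough to avoid the mixture of induced and uninduced cells seen at low doses.

GusA is stable, so enzyme made before induction could mask repression. Eight doublings dilute that pool 256-fold, however, to about 0.4% of its starting level. Even if dCas9 takes two doublings to become effective, carryover would be only about 2%. That may blur differences among your best guides, but should not hide the difference between strong and weak repression.

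The assay also needs to reflect transcription of the targeted gene. There is no second gusA copy to supply background, and J23100 removes the need for a glucuronide inducer. Permeabilization bypasses substrate transport, while initial rates normalized to density should track enzyme per unit biomass. Your non-targeting control carries the same general dCas9 burden, and harvesting at mid-log phase limits growth-stage differences.

That leaves the targeting itself. At a promoter, dCas9 can block initiation from either strand, but your sites are in the coding region, where it acts on elongating polymerase. When the guide pairs with the non-template strand, polymerase meets the PAM-proximal side of the complex and tends to stall. In the opposite orientation, it displaces dCas9 more readily. Individual guides vary in efficiency and can have off-target effects, but three per strand make it unlikely that one unusual sequence will create or conceal the trend.

You are therefore likely to see the pattern you expect. The non-targeting control should have high activity, the non-template guides should leave roughly a few percent to a fifth of it, and the template guides should leave much more, perhaps half to nearly all. Those ranges are approximate expectations, and a template guide with no detectable effect would fit them. Consistent separation between the two sets would support orientation-dependent blocking of elongation, and we would run the comparison as you have specified.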